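It is tempting to conclude that bees responding equally to each odour in a training blend have learnt them equally. Diluting the odours can reveal a clear favourite. At full strength, even a poorly remembered scent probably suffices to trigger the feeding reflex.

Proteins that distribute bacterial plasmids at division can also earn an undeserved pass. Impaired versions seem almost normal when encoded next to their DNA target, but lose plasmids heavily when encoded on another plasmid. The reason is unknown, so what these cases share is a pattern: lenient tests hide partial defects.

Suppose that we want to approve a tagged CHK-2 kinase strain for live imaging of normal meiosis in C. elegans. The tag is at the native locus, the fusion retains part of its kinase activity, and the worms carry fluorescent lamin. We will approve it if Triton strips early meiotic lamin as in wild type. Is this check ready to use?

Approval hangs on a single outcome that may be easy to reach, and any shortfall above its threshold would be invisible.

| Case | Lenient test | What may be hidden |
|---|---|---|
| Bees | Strong odour | Weak memory |
| Plasmids | Gene beside target | Weak protein |
| Worms | Detergent extraction | Reduced phosphorylation |

We might therefore adopt a defective strain as our picture of normality. The first two problems are exposed by changing test conditions, whereas the worms call for another readout.

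Partial mutants can lose lamin to detergent normally, probably through residual phosphorylation, while barely redistributing it into the nuclear interior. Check whether the tagged strain does so too.

- Image unextracted gonads of both strains in single equatorial planes.
- Calculate Q = (rim − background)/(interior − background).
- For each gonad, calculate D = mean transition-zone Q/mean mitotic Q.
- Expect wild-type D below 1, and withhold approval if the tagged strain's D is reliably higher, even with normal extraction.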